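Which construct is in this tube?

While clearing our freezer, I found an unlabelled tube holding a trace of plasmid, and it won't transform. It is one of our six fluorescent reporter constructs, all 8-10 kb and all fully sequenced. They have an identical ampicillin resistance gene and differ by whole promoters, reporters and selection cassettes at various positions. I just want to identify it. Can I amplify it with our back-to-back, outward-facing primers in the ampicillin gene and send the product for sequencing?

Yes, that pair suits the job.

Outward primers cause trouble when you need to read the bases they bind. Those 50 or so positions come from the oligos in the final product, so a variant there goes unseen. If you were verifying every base, you could use PrimeSTAR GXL with inward primers spanning about 130 bp, which also give a full-circle product with both sites repeated internally.

Your primers, though, sit in a gene that is identical in all six candidates. Everything that distinguishes the constructs will be copied from the template, so you can proceed in the ordinary way.

1. Check on each map that both primers bind once and point away from one another. The product should be the length of the plasmid.
2. Set up a long-range PCR according to the enzyme supplier's instructions, allowing enough extension time for 10 kb. Try two template dilutions, and keep some of the original sample in reserve.
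3. Include a water control, because these primers will amplify stray copies of many common lab plasmids. Add a diluted known construct as a positive control, and pipette it last.
4. Run the reactions on a 0.7% agarose gel. Look for a band at 8-10 kb and an empty water lane. Size alone is unlikely to separate your candidates reliably.
5. Clean up the product, or cut it from the gel if there are extra bands, and submit it as a linear amplicon.
6. Trim the primer sequences, assemble the reads and align the result to all six maps. Set each map's starting point at the primer junction to make the comparison easier.
7. Confirm that the promoter, reporter and selection cassette all agree with one map. Substantial numbers of reads from another construct would suggest a mixture or contamination.

A continuous match to a single map gives you the name for the label.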